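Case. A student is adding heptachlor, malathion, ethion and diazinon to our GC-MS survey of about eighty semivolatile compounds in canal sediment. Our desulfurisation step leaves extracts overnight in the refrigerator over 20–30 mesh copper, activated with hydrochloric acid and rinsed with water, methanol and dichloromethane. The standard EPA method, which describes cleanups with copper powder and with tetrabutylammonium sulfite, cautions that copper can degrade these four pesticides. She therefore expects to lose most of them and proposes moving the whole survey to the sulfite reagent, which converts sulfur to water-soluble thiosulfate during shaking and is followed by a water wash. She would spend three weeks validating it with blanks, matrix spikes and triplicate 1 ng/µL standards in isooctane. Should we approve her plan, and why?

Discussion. The case for switching rests on the expectation that this laboratory's copper destroys the four pesticides, and that loss has not been measured. The warning is chemically credible, since copper can remove chlorine from heptachlor and attack the sulfur-bearing groups of the other three. However, it comes from a method using powder, and these are surface reactions.

Grains of 20–30 mesh are roughly 0.6 to 0.85 mm across, so they could offer ten or more times less area per gram than a fine powder. Refrigeration should slow degradation further, and thorough rinsing removes acid that might contribute. Elemental sulfur reacts very readily with clean copper, so these conditions could remove it while leaving slower-reacting pesticides largely intact.

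Against this, overnight contact is much longer than a brief shake, and acid activation exposes reactive metal. The longer exposure could cancel the advantage, so survival cannot be assumed either. Useful recovery of most of the four seems somewhat more likely than wholesale loss, with malathion a plausible exception.

Switching anyway might look like the safe choice, but it exposes about eighty established analytes to a nucleophilic reagent and a water wash. Reactive or relatively polar compounds could be lost, and reagent residues could interfere with the chromatography. Her blanks and spikes should reveal such problems, so the validation itself is reasonable. Its weakness is that three weeks of sulfite results would never show whether the change was needed.

A direct comparison would take only a few days. The four pesticides should be spiked at a survey-relevant level into the usual extract solvent and into pooled canal extract, with triplicates refrigerated overnight with and without the usual copper. Both matrices matter because sediment sulfur may coat the metal and protect the pesticides, whereas clean solvent represents a sample with little sulfur.

The plan should not be approved yet. If that comparison meets the survey's recovery limits, the copper step stays. Any pesticide that fails should be measured in a separate sulfite-treated aliquot, leaving the established survey unchanged.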